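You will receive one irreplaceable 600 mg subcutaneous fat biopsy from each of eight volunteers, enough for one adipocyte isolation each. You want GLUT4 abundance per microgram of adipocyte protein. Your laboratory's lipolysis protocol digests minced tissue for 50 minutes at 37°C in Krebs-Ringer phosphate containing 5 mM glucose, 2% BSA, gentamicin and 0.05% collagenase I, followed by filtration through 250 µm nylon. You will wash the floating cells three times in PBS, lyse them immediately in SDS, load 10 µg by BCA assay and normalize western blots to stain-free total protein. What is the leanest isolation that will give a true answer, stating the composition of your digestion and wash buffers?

Your denominator is small, because fat is mostly lipid. A 600 mg biopsy may yield only 0.5 to 1 mg of adipocyte protein, while 2 mL of your digestion buffer contains 40 mg of BSA. Retaining just 1% of that would add 400 µg. Both BCA and stain-free imaging detect albumin, so normalization would not reliably remove the error.

Three generous washes should dilute dissolved albumin to insignificance, but they are less effective against protein adsorbed to cells and oil droplets or trapped in clumps. Your floating cells will present a few hundred square centimeters of surface. At up to a few tenths of a microgram per square centimeter, they could retain tens of micrograms to around 100 µg before any trapping. That risks lowering apparent GLUT4 by an amount that varies with each volunteer's cell size and breakage.

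Albumin is in the lipolysis protocol chiefly to accept released fatty acids. You are doing a short, unstimulated digestion followed by immediate lysis, so that job matters much less. Omitting it may break more cells, which deserves weight with irreplaceable tissue. However, you need only 10 µg per lane, so even halving the yield leaves plenty, and gentle handling should limit preferential loss of large cells.

Collagenase contributes forty times less protein than the BSA and is indispensable. Gentamicin does nothing useful in 50 minutes. Glucose supports the cells and washes away before the assay, while any GLUT4 redistribution leaves its whole-cell abundance unchanged.

Digest gently for 50 minutes at 37°C in Krebs-Ringer phosphate with 5 mM glucose and 0.05% collagenase I, without BSA or gentamicin. Filter at 250 µm, wash three times in plain PBS and lyse immediately in SDS. Albumin carryover is a risk of uncertain size, but I am fairly confident that omitting it will leave you ample protein from all eight biopsies.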